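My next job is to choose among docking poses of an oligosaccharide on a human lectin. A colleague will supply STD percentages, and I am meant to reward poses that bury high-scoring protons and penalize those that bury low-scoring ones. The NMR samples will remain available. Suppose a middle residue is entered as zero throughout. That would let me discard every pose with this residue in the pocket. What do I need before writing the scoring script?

I need to know whether those zeros are measurements. A peak lost in noise has no measurable STD, though the remaining peaks still scale neatly to 100%. Human galectin-4 does exactly this by broadening the internal galactose of linker-bearing lacto-N-neotetraose, even at 50-fold excess. I can't assume our lectin does likewise, but if it does, my penalty could discard the right pose.

So I'll request two 1D proton spectra, ligand alone and ligand at the STD ratio, sharing buffer, temperature and field. Both must omit the relaxation filter, which suppresses broad signals. Then I'll overlay them.

Without marked selective broadening, I can score against the percentages. If particular peaks widen markedly or disappear only with lectin, the whole table becomes untrustworthy, so deleting the zeros won't be enough. A workable fallback is two unranked lists, protons with clear STD and selectively broadened protons that are probably involved. Anything already broad in free ligand stays undetermined. No pose gets rejected for burying that middle residue until I have seen its lines stay sharp.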